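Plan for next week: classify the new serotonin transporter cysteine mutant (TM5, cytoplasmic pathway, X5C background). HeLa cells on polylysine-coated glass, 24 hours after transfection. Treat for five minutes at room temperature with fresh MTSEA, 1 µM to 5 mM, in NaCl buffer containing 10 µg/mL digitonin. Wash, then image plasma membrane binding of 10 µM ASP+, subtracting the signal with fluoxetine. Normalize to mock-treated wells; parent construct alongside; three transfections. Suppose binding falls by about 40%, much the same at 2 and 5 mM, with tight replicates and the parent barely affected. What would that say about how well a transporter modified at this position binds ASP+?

The tempting reading is that the reaction has finished by 2 mM and every modified transporter retains about 60% of its binding. Before accepting that, I need to ask what else could flatten the curve. MTSEA hydrolyzes, but it will be fresh, and losing a fixed proportion over five minutes would shift the curve without capping it. Attack on remaining native cysteines, or general membrane damage, should also show in the parent. Fluoxetine subtraction takes care of the nonspecific ASP+ signal.

Access is harder to dismiss. This cysteine faces the cytoplasm, and 10 µg/mL digitonin for five minutes is mild enough that it may open only some of the HeLa cells. Digitonin tends to act cell by cell. An opened cell loses its glutathione and admits reagent freely, whereas an intact one keeps millimolar thiol that can scavenge the MTSEA crossing as free amine. Leakage might eventually overwhelm that protection, which would show as further inhibition at 5 mM, but I cannot count on it within five minutes.

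So if 40% of the signal came from opened cells and modification abolished binding there, I could get just this plateau. Tight replicates would only mean that permeabilization was reproducible, and the parent would look unaffected either way. Complete loss in some cells and partial loss in all of them give the same average, yet classify the mutant quite differently.

Since I am imaging anyway, separating them is cheap. I'll include a fixable, far-red, membrane-impermeant amine stain in a brief step after washing out the MTSEA, and compare binding in stained cells between treated and mock wells, averaging without selecting for ASP+ brightness. If opened cells still retain about 60%, I'll call it partial impairment at 10 µM ASP+, without assigning an affinity. Until then, I am fairly confident that modification reduces binding, but the modified transporter could retain anything from roughly 60% to none at all.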